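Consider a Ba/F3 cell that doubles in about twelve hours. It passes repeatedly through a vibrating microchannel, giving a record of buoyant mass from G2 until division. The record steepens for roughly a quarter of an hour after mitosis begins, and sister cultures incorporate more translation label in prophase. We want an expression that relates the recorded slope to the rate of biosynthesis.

Solutes entering during mitotic swelling can register as mass. Write the slope per unit mass as r = b + s, where b is net biosynthesis and s is swelling-associated gain. Growth adds only about 1.5% in fifteen minutes, so tiny uptake matters, and rising translation does not establish s = 0.

Reweigh with EIPA, starting at 10 µM, verifying suppressed swelling and preserved G2 growth. With R = r(mitosis)/r(G2), mean R(vehicle) − mean R(EIPA) estimates the swelling contribution, and R(EIPA) approximates relative biosynthesis. This requires b to be unaffected, so confirm that EIPA leaves prophase O-propargyl-puromycin incorporation unchanged.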